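Damage builds with dose and time, and can disable the cells on which an experiment relies. In mouse cerebellum, interneurons expressing a virally delivered calcium indicator brighten within days, yet can degenerate before the customary three-week wait ends. The cause is unknown, so a pilot must establish their usable period.

In cultured rat sensory neurons, a fragment that displaces a scaffold protein serves well in brief experiments. Over days it reduces survival, possibly by accumulating, and dying neurons are scored as failing to regrow axons. Both tools can ruin what they were meant to examine.

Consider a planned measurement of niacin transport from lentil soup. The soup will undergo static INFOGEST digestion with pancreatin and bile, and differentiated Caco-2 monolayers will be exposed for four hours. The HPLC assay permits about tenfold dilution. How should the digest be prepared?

The digest corresponds to those tools, and the monolayer to the neurons. Injury here would open leaks and overstate transport. The cells need not die, however, so the pilot must test barrier function.

The suitable filter is a matter of experience. A 10 kDa membrane removes intact enzymes, yet its filtrate at 1:10 can sharply reduce electrical resistance with MTT viability unchanged. Use 3 kDa, which may also retain bile micelles and enzyme fragments, and dilute 1:10. Because findings differ among laboratories, pilot soup and water digests for four hours. Require viability and the after-to-before resistance ratio to reach 80% of medium-only controls.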